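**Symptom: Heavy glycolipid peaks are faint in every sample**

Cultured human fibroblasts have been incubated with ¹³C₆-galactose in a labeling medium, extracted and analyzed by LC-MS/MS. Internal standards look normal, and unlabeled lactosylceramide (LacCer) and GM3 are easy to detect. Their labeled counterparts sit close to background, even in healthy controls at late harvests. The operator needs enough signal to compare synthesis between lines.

**Restore glucose to 25 mM if it was reduced or omitted.** Repeat the incubation in ordinary high-glucose DMEM growth medium plus 2.5 mM tracer, skipping any starvation step. Although less glucose should mean less competition for the label, both partial and complete withdrawal are reported to depress labeling sharply. Cells probably lose more in synthesis than they gain in enrichment.

**Inspect the transition list.** Singly charged LacCer and GM3 each need precursors 6.02 and 12.04 above the unlabeled m/z. Cells turn labeled UDP-galactose into UDP-glucose, so both hexoses usually become heavy even when glucose is plentiful. Reading M+6 alone makes the result roughly three times too small, or worse.

**Verify the repair.** Labeled product should climb across harvests from 7 to 38 hours, with M+12 predominating.

**Test the medium if physiological glucose is essential.** The size of the penalty is not established. Compare 0, 5 and 25 mM over 24 hours with equal tracer, judging labeled amount per milligram of protein alongside percent labeling. Do not dilute the glucose-restricted extracts beforehand.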